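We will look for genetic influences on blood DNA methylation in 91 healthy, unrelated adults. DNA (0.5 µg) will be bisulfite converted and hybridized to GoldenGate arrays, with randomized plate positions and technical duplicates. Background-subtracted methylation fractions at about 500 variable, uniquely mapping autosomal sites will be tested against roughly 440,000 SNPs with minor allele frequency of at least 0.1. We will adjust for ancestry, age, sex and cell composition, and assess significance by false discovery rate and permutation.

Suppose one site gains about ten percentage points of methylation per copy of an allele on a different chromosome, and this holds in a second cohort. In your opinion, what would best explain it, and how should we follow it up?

GoldenGate distinguishes methylated from unmethylated bisulfite-converted DNA through oligonucleotide annealing, extension and ligation. Probes that also bind near the SNP could mimic a distant effect, even on replication, but unique mapping and the need for two adjacent oligonucleotides to bind make that unlikely. Your design also addresses ancestry, batch and cell composition.

The best explanation is therefore a real trans effect, in which the allele tags a variant altering a diffusible regulator, such as a transcription factor. Confirm the effect by bisulfite amplicon sequencing, including neighbouring CpGs. Then fine-map the SNP region, look for colocalization with blood expression signals, and perturb the candidate regulator to test whether methylation follows.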